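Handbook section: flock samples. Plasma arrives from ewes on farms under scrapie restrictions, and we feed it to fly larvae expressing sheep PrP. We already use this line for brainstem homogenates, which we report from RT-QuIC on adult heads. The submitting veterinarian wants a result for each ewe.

The inoculum here is plasma, so a readout established with brainstem cannot be assumed to work.

1. Track climbing and survival, because infected blood can sicken PrP flies without detectable head seeding.
2. Feed test, known infected and matched uninfected plasma to PrP and same-driver non-PrP larvae, to expose nonspecific toxicity.
3. Call presumptive positives when only PrP flies lose climbing significantly faster than with uninfected plasma, even if their RT-QuIC is negative.
4. Confirm in the ewe, because field accuracy is unknown.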